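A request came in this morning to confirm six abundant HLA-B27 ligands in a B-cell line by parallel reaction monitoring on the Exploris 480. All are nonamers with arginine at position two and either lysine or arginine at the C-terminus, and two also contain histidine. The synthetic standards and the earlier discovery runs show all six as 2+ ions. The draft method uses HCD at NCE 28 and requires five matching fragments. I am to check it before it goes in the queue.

I would worry about 28 if any precursor carried more charges than it has Arg, Lys and His residues. In that case a spare proton likely promotes easy cleavage, and a short 3+ ion can give its best five fragments in the mid-teens, at about half the default energy.

So I count, ignoring the N-terminal amine. Every peptide here has at least two basic residues, and every precursor is 2+. None exceeds its count. The ordinary starting range of 26 to 30 applies, and I have no reason to lower the setting.

An individual energy sweep can still help some ions like these, and I could run one if a target proved marginal. For confirming abundant ligands, the draft is a sensible method as it stands. I will keep NCE 28, record reference spectra from the standards at that energy, and run a blank to check for carryover. Then I will queue the samples and compare retention times and the five coeluting fragments as usual.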